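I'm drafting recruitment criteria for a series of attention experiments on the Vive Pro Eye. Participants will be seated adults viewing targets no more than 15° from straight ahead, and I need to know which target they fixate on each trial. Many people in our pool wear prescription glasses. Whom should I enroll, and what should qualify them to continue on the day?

Enroll them, and let measured gaze error decide who continues. Treating a failed calibration as proof of unsuitable lenses risks losing people you could track.

The practical experience here is informal, but glasses tend to press the headset's rubber light shields against its lenses, covering illuminators without necessarily obstructing vision. With those flaps folded down, calibration generally goes through. Have your operators fold them down at every fitting and let the headset warm until nothing fogs. Their first response to failure should be to inspect flaps and fog, refit and recalibrate.

Then validate every session, since glasses wearers remain less accurate and less precise after passing. Display head-fixed targets across the locations and depths you use. From 0.5 to 1.5 s after each onset, calculate the angle between gaze and the eye-to-target direction, and take its mean and standard deviation.

If errors would confuse your targets, refit and measure again. Next try their own contacts or, if they calibrate, bigger targets farther apart. Exclude only those for whom these attempts fail.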